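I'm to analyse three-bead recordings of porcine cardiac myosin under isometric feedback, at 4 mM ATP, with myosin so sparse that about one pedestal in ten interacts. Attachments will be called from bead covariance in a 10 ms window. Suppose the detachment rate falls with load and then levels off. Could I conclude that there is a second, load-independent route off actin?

The obvious objection is two molecules binding at once, but that should be rare on so sparse a surface.

I'm less comfortable with timing a state through a stand-in for it. If the stand-in flickers while the state persists, each flicker counts as an ending, and the flicker rate adds to the real one.

My stand-in is covariance, which under feedback can rise for a few milliseconds with myosin still bound, possibly because a conformational change moves both beads together. Those false endings would matter most at high load, where real ones are scarce. They could produce the plateau by themselves, so I couldn't yet claim a second route.

Before filtering or measuring anything, I'll examine every gap and merge its neighbours if it lasts under 20 ms, twice my window, and motor-bead force doesn't return to baseline. Then I'll drop events under 20 ms and fit with that cutoff included. I'll consider a second route only if the plateau survives merging with several different gap limits.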